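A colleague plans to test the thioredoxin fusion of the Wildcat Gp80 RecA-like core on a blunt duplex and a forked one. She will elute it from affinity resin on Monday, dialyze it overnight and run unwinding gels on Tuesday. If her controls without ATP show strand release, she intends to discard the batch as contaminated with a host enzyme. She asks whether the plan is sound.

Strand release without added ATP arises with this very fusion after affinity purification and one night of dialysis, and further dialysis makes it ATP-dependent. Nucleotide brought along from the cells is the likely, though unconfirmed, source. Her rule could therefore throw away good protein. She should return the batch to fresh dialysis buffer until A260/A280 falls from roughly 1 to roughly 0.6, treating that only as a guide. She should then check the protein by 12% SDS-PAGE and repeat the assay with and without 4 mM ATP. If it now needs ATP, she should keep it and use it.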